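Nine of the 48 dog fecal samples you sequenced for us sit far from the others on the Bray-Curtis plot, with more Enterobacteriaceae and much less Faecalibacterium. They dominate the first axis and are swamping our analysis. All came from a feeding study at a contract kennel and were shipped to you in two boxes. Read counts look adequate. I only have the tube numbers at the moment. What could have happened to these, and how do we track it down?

My best bet is that those nine warmed up before extraction. Enterobacteriaceae can multiply in warm, air-exposed stool while Faecalibacterium cannot, which would give this pattern. In order of likelihood, I'd check these causes.

1. One box may have thawed, or some stools sat out before freezing. Look for a shared box, collection day or overnight collection, and substitute promptly frozen backups.
2. An extraction or PCR batch may have been biased or contaminated. Shared plates, low DNA yields or similar organisms in the blanks would point to this and call for re-extraction.
3. The change may be real, following diarrhea, antibiotics or a diet effect. It should then track particular dogs or treatments, and those samples stay in unless your protocol excludes them.

The tube numbers are enough to start. Send us the nine to check against our receipt and batch records, and ask the kennel for its sample key, packing lists, freezing times and medication log. Consecutive numbers would suggest handling.

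The clearest test is to sequence fresh extracts from our tubes alongside any kennel backups, including a few unaffected samples. Normal re-extracts implicate our processing, while normal backups alone implicate shipping. If both remain odd, look to collection or the dogs.

Meanwhile, analyze with and without the nine, and flag any SCFA results from them, since warming alters those too.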